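A step energetic enough to do its job may also remodel the molecule being handled. In crystallography, a protein-bound quinoline N-oxide can have its oxygen shifted from nitrogen to carbon, probably by the X-rays used to image it. Modelling the supplied compound then gives the wrong structure. Purity beforehand cannot guarantee identity afterwards.

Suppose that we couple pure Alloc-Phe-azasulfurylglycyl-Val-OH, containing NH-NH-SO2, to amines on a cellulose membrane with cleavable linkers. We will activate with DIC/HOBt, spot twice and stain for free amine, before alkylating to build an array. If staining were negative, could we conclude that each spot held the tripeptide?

| Part | Crystal | Membrane |
|---|---|---|
| Trusted step | Irradiation | Activation |
| Sensitive group | N-oxide | Sulfonyl-bound hydrazide NH |
| False comfort | Good overall fit | No amine left |

We could not. On resin, such fragments can deliver mainly their N-terminal residue, probably through deprotonation of that NH. Suspect the same on cellulose, where Alloc-Phe alone would also abolish staining.

Unlike oxygen migration, deletion changes mass, so cleave a spot and look 193 Da below target. To favour intact coupling, protect the nitrogen on the tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4). Release the acid with TFA, couple and cap, then remove Fmoc with 20% piperidine before alkylating.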